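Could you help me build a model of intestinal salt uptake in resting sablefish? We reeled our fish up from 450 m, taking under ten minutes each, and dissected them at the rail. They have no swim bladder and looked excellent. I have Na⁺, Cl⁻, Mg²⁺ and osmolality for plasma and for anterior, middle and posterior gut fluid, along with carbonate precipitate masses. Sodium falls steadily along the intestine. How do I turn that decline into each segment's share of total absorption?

First establish whether the decline exists in resting fish. Dragging a fish upward probably pushes seawater into its intestine, even without a swim bladder. This raises anterior Na⁺, Cl⁻ and osmolality and dilutes Mg²⁺, so your model could count mixing as absorption. Close agreement among fish would not rule this out, since all were caught alike.

1. Compare each fish's anterior fluid with its plasma. Resting osmolalities should nearly match. An excess of around 100 mOsm/kg, with high Na⁺ and low Mg²⁺, suggests intrusion.
2. On your next trip, put most fish straight into aerated seawater at bottom temperature. These will supply your model inputs. Dissect the others on deck for comparison.
3. Hold the live fish quietly, sampling at intervals between about nine days and seven weeks. The minimum recovery time is unknown, so look for a plateau.
4. Withhold food and handling for at least four days before sampling. Record gut contents in both groups, since their feeding differs.
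5. Draw blood, euthanise, and collect each segment separately. Remove solids and process everything identically.
6. Test group, segment and their interaction, with fish as a random effect. Roughly estimate the anterior seawater fraction from Na⁺ as (deck − recovered)/(seawater − recovered).
7. Build the model on recovered values. The sodium decline may disappear. You will also need fluid flow estimates, because concentrations alone cannot give uptake when water is absorbed too.

Holding also changes pressure, so a true depth effect remains possible. To examine capture stress, chase some recovered fish through progressively warmer water for your ascent time, then sample plasma and, if possible, gut fluid. This omits dragging, and its effect on gut fluid is untested.

Your precipitate masses are probably usable. If you cannot get more fish, report the ion profiles as post-capture values and leave resting absorption unestimated.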